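A psychologist might reasonably assume that topping up a mood tops up its influence. But when volunteers watch an emotional film before every round of decisions, the films keep changing how they feel while doing less and less to what they choose. The reason is unknown.

Pharmacologists can be caught out too. Young zebrafish kept in a drug that blocks a kinase, an enzyme that tags other proteins, can restore the tagging even with the drug replaced daily, possibly by making extra enzyme. In both fields, an effect drains away during a treatment that never lets up.

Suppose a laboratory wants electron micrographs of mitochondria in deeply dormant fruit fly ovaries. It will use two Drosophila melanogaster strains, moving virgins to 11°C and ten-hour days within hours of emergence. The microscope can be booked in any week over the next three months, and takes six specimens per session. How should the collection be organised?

This job also uses a sustained stimulus to produce a state, and such states can lapse, probably as the organism adapts. Cold takes the place of film or drug, and dormancy is what may drain away. A late booking, chosen to be safe, could yield portraits of ovaries that have gone back to work.

The psychologist and pharmacologist can measure early, but flies add a twist. About half have yolk after one to two cold weeks. It is scarcest near week three, then returns in about half by weeks six to nine with no warming at all. In some strains, even the minimum is well above zero.

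So map each strain first. Dissect four groups of ten at weeks 0, 1, 2, 3, 4, 6 and 9, counting females with any egg chamber at stage 8, when yolk appears, or beyond. Then fix yolk-free ovaries at each strain's lowest point.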